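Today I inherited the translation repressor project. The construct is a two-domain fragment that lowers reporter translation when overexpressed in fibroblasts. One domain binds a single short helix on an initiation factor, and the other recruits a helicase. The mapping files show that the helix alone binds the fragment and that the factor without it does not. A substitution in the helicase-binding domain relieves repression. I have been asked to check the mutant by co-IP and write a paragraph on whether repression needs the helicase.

I need to know whether this mutant has dropped the helicase while keeping the initiation factor. Would full-length factor be a fair test? It would not be if the fragment touched it in several places, because one remaining attachment could conceal the loss of another. I would then have to examine each separately. Here, though, the helix accounts for the binding, and the rest of the factor cannot hold on without it. A band with full-length factor therefore reports the contact I care about, and I can use the standard experiment.

First, I will sequence the wild-type and mutant plasmids used in the translation assay and use those same plasmids for the pull-down.

Second, I will express each in fibroblasts under the reporter conditions, with an empty-tag sample for background. I will compare soluble inputs to make sure that relief of repression is not simply due to having less protein.

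Third, I will treat the lysates with RNase, since translation proteins can come down together on shared RNA. I will then precipitate through the fragment's tag and give every sample the same washes.

Fourth, I will probe inputs and eluates for the fragment, the full-length factor and the helicase. I will keep exposures in the linear range, normalize each partner to recovered fragment, and repeat with fresh transfections, reading the reporter alongside.

Then I can write the paragraph. If the helicase disappears and the factor is retained at about the wild-type level, I will say that the mutation separates the two interactions and supports a role for helicase recruitment in repression. If both disappear, I cannot assign the effect and will need another mutant. In either case, I will make no claim about affinity or direct contact from these blots. There is no extra cloning to do, so I can split the cells today.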